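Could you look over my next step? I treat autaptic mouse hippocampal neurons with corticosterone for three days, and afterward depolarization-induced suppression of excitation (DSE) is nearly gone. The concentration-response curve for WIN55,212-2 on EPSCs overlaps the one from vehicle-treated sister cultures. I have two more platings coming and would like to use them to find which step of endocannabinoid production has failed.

Spend those platings on 2-AG and THC curves first. WIN is so efficacious that its maximum, and even its EC50, can survive a CB1 impairment that nearly eliminates DSE. Spare receptors probably contribute. THC, a partial agonist, has little such margin, and applied 2-AG bypasses synthesis.

In both groups, apply roughly 0.1–10 µM 2-AG, extending the range until responses plateau, and 0.01–1 µM THC. Keep WIN as a comparator. Stimulate at 0.1 Hz, since faster rates weaken partial agonists. Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50s and maxima.

Weaker 2-AG and THC responses mean reduced CB1 function, though not necessarily fewer receptors. In that case, check degradation by repeating submaximal 2-AG in 1 µM JZL184, which should prolong DSE. Check specificity at A1 receptors with 30 nM capadenoson and 10 nM cyclopentyladenosine.

Pursue production if all three cannabinoids act normally. Evidence for this dissociation is limited and differs between labs, so let your own sister cultures decide.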